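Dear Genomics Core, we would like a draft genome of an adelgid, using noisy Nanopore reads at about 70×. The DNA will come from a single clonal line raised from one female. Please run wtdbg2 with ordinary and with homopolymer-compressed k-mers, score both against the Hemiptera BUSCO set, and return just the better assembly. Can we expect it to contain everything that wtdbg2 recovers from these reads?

Pooling small insects usually raises concern about mixed genotypes, but your clonal line takes care of that.

Our hesitation is over returning just one of two outputs obtained by different means. Finding the most is not the same as finding everything that was found. When techniques overlook different things, the one in second place can have a share all its own.

For your order, the techniques are the two seeding schemes, which probably recognise different overlaps. The file you asked for could thus omit genes that we had successfully assembled, and you might put their absence down to the reads or to adelgid biology.

In an aphid, ordinary and compressed wtdbg2 assemblies can hold different genes and break at different positions, and combining them can raise both completeness and contiguity above either. We suspect the same for adelgids, but cannot promise it or put a size on it.

We propose to compare the two BUSCO tables gene by gene, and align the contigs to look for gaps that one assembly closes in the other. Should the weaker run supply genes or joins, we will use quickmerge, taking the more complete as query, with `-ml 10000` and `-l` near the other's N50. We will evaluate all three unpolished, and recommend the merge for polishing only if it gains on both measures while keeping a plausible length and about the same duplication.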